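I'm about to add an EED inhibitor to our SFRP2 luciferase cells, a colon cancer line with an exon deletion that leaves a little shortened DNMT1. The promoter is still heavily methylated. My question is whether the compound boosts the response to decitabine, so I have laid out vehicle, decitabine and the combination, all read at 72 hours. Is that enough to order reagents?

Add a dose series of the EED inhibitor alone, and run every arm in parental cells too. In your mutant, EED inhibition by itself may lift the signal by an order of magnitude despite retained methylation, probably because shortened, scarce DNMT1 anchors repressors poorly. Your layout would credit that to cooperation with decitabine. Calculate drug-to-vehicle ratios within each line and bisulfite-sequence each arm. For EED inhibition alone, expect unchanged methylation, less induction than with decitabine, and a much smaller parental response. The precedent is limited to one allele, so trust your own titration for the size.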